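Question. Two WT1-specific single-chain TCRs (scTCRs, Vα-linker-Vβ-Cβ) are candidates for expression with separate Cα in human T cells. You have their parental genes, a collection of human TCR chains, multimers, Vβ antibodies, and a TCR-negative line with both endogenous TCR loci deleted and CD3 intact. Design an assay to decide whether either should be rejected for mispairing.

Model answer. Residual host chains might seem the main threat, but both loci are deleted. The difficulty is that so clean a background also removes normal competition. Molecules deprived of their preferred partners settle for poorer ones, making side reactions look large. Simply adding α would leave it free of β and leave the scTCR without Cα. Almost any α would rescue expression, and both candidates might be wrongly rejected.

First make a CDR3α point mutant of each, and verify surface expression without multimer binding when Cα is supplied. If intact parental α restores binding, its Vα has replaced the scTCR's own. An unsilenced construct cannot show this, because it also binds after merely borrowing Cα.

Test both versions alone, with Cα, with α, with α and β, and with α and Cα, with and without β. Use parental and several unrelated human α chains. Choose a nonparental β from a different Vβ family, so that it neither rebuilds the original receptor nor confuses staining.

Read the scTCR's Vβ in mixtures without Cα, and multimer in all. Count against a candidate only mispairing that survives competition and exceeds replicate variation. Confirm in primary T cells, comparing the mutant plus parental α with the mutant plus Cα.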